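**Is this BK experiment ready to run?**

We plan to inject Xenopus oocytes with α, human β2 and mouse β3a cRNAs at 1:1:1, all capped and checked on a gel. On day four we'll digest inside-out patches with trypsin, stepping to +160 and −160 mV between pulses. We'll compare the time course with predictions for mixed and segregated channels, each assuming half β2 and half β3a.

**Best answer**

You are equating what goes in with what gets incorporated, while two ingredients vie for one host. Contenders present in equal numbers can capture very unequal shares. With the DNA-detecting enzyme Cas12a, equal counts of decoy sequences delay different guides by different amounts, probably because some hold the enzyme longer.

Your host is α, and counting cRNA won't tell you who occupies it. For this pair, your calculation will overestimate β3a, so both models could fail even if one is right.

Change the injections before starting. Equimolar human β2 and mouse β3a give currents essentially like β2 alone, despite β3a's good expression by itself and faster inactivation. The cause is unknown, and neither fresh cRNA nor a different α dose cures it.

Leave β2:α at 1:1, but use β2:β3a ratios of 1:4, 1:8, 1:12 and 1:24 in one oocyte batch. Replace your assumed half with p = sQ2/(sQ2 + Q3), where Q2 and Q3 are the injected β2 and β3a amounts. For each model, fit one β2 advantage, s, to every mix at once before comparing residuals.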